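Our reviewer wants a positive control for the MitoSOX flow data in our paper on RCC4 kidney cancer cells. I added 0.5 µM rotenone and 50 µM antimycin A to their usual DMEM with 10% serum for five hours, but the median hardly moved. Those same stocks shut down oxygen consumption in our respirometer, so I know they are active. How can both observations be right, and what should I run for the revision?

Flat readings like these can arise when glycolytic cells have their respiration blocked but still have plenty of glucose. They probably continue making enough ATP and NADPH to maintain antioxidant defenses, although that mechanism is not established. The inhibitors can therefore be fully active while MitoSOX barely changes, and doubling the antimycin is unlikely to help.

For the revision, withdraw glucose while the inhibitors are present. Withdrawal does little on its own, but the pairing can make cells much brighter.

1. Keep RCC4 in regular medium until you treat.
2. Make up glucose-free DMEM, leaving glutamine and cystine at normal levels. Choose dialyzed serum to avoid the roughly 0.5 mM glucose contributed by 10% ordinary serum.
3. Supplement it with 0.5 µM rotenone and 100 µM antimycin A. Test 1–10 µM antimycin alongside this high starting dose and keep the lowest that works.
4. Take off the old medium, rinse twice with warm PBS, and incubate in the new mixture for 4–6 hours.
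5. Label with 5 µM MitoSOX for 30 minutes in a buffer without glucose, remembering that standard HBSS has some. Lower the dye concentration if labeling is not mitochondrial.
6. Wash and read promptly, with a spectrally compatible viability dye included.

The evidence behind this is narrow and findings elsewhere vary, so begin by crossing vehicle or inhibitors with the presence or absence of glucose. Use the briefest treatment that clearly moves the median of living cells. If your cells express much SLC7A11, you may need less than four hours, because starvation can kill them by disulfidptosis.

To show the reviewer that the signal is superoxide, check that SOD2 overexpression suppresses it. Starved cells may still die with extra SOD2, so do not offer death as confirmation.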